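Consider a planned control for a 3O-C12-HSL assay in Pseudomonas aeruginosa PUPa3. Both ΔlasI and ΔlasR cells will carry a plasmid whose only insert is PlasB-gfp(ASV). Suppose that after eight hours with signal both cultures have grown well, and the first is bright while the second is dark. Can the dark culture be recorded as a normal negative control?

Induced fluorescence requires PlasB activation, which requires signal plus LasR from either chromosome or plasmid. Darkness is therefore surprising only when a lasR copy is present. That happens with pKRC12, whose Plac-lasR fails to rescue PUPa3 ΔlasR, although rescue varies between labs and should be checked by anyone relying on it.

Here the plasmid contains only the reporter. Deleting chromosomal lasR leaves no receptor source, so darkness follows, while the bright ΔlasI culture shows that signal and reporter work. Record the negative control as normal and proceed.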